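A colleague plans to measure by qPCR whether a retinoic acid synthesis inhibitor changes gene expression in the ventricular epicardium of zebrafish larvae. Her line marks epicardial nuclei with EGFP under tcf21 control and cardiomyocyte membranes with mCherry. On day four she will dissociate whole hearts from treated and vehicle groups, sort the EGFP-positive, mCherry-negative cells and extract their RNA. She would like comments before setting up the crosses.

The mCherry-negative requirement is the part to reconsider. With these labels at this age, a portion of the ventricular epicardium shows weak mCherry. Her gate would remove it, probably leaving an excess of outflow tract cells. Those are a poor substitute, since loss of tcf21 or wt1a depletes ventricular epicardium while apparently sparing the outflow tract.

Before fixing the gate, she should take confocal stacks of intact day-four hearts from both groups and see where epicardial cells carry mCherry. She should then use non-fluorescent and single-colour hearts to set thresholds, and examine mCherry in every live EGFP-positive singlet.

Admitting the double positives is a workable way to retain them, although nobody has established how yield and purity compare with her original gate. She should therefore sort mCherry-only cardiomyocytes as a reference and add postnb, wt1a, aldh1a2, ttn.2 and myh7 to her plates. This will expose heavy muscle carry-over but can miss smaller amounts.

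I recommend that she image first and, if the double positives are ventricular epicardium, collect them in both groups.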